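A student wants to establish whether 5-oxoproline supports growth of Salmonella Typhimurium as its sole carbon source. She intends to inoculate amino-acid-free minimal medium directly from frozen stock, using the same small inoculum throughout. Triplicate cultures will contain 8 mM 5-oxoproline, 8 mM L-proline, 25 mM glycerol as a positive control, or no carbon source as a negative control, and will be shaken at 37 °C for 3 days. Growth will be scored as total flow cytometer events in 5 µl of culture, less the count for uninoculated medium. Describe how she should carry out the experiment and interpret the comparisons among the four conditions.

Frozen stocks usually contain glycerol, which Salmonella can use. A 15% stock is roughly 2 M, so a 1:1,000 inoculum brings in about 2 mM, enough for visible growth, while 1:10,000 brings about 0.2 mM. The latter supplies 0.6 mM carbon, against 40 mM from either 5-oxoproline or proline. With a small inoculum, the carryover is therefore minor beside the test substrate. Every culture also receives the same amount, so the no-carbon control measures its contribution, and the comparison holds.

She should dilute one stock suspension in carbon-free medium and dispense equal volumes into all twelve cultures, aiming for an overall dilution of about 1:10,000. The medium should contain ammonium as the nitrogen source and no citrate, and the 5-oxoproline should be neutralised. After three days of shaking, she should dilute samples into the cytometer's linear range, count 5 µl with fixed settings, subtract the medium blank and correct for dilution.

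Growth is judged against the no-carbon cultures, which will probably rise above the starting count. Glycerol should give dense growth, confirming that the cells and medium are sound. Proline should also support growth and provides a benchmark with the same amount of carbon. If 5-oxoproline consistently gives counts many times the no-carbon value, it supports growth as the sole carbon source. If it matches that value while glycerol and proline grow well, it does not under these conditions.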